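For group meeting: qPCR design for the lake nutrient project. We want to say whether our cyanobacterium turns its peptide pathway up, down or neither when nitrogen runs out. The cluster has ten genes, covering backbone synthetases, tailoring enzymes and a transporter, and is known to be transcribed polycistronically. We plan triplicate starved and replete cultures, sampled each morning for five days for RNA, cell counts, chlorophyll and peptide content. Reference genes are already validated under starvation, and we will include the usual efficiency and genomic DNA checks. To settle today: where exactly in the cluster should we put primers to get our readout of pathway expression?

The economical choice would be one amplicon in a backbone synthetase, on the assumption that genes transcribed together rise and fall together. Validated reference genes, efficiency curves and genomic DNA checks remove the usual technical objections, so the issue is whether one stretch of RNA can represent the whole cluster.

Synthetase genes are very long, and a polymerase that starts at the promoter may terminate before reaching the distal genes. Others may start at internal promoters, which polycistronic transcription does not exclude. The message can then be cleaved into pieces with different lifetimes, and qPCR counts only the surviving piece between its primers. Constant positional biases would cancel in the ratio of starved to replete cultures. However, nitrogen starvation changes promoter use and slows translation, which can alter both termination and ribosome protection of the RNA. A synthetase could therefore fall while a tailoring gene or the transporter holds steady or rises.

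Placing primers near the promoter would miss those downstream changes. Peptide content would not settle the matter either, since it also reflects precursor supply, export and dilution by growth. Disagreement among genes is not certain, but it is plausible enough that primer position could decide whether the answer is up, down or neither. With only thirty RNA samples, covering the cluster is affordable.

The recommended design is one primer pair inside each of the ten genes, giving products of about 100 to 150 bases from unique coding sequence outside the conserved synthetase motifs. Use randomly primed cDNA and analyze each gene separately against the replete cultures from the same day. Call the pathway up, down or unchanged only where the genes agree, and otherwise report the response gene by gene.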